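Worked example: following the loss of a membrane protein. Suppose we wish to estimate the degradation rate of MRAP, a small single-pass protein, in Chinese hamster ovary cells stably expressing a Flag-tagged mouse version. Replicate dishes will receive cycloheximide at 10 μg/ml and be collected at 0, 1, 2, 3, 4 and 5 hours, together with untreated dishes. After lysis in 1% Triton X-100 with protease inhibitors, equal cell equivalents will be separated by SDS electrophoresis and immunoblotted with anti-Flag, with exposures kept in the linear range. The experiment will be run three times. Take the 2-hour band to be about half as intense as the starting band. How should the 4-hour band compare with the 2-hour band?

Let's first ask what the band measures. It is Flag epitope on Triton-soluble protein of MRAP's size, from a fixed number of cells. With synthesis stopped, it falls as existing molecules are lost. If MRAP were stable, we would see a roughly flat series, like the untreated dishes. Loading cell equivalents helps, because we are not normalizing to a total protein pool that is itself changing.

Could the band fade without degradation? MRAP might become insoluble or lose its tag. But half the pool would have to do so within two hours, specifically during the chase. Triton generally extracts small single-pass proteins well, and a constant extraction loss cancels in our ratios. We have no particular reason to expect either process on that scale.

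Could something hold the later signal up? This dose of cycloheximide blocks most translation in CHO cells, and a leak of a few percent would lift our 4-hour value by only a few percentage points. A long-lived subpopulation could matter more, especially as MRAP adopts two orientations. If a quarter of the starting protein were completely stable, we would see about 33% remaining at four hours instead of 25%. However, the two orientations pair in dimers, and nothing given suggests that their lifetimes differ greatly. We should sum the glycosylated and unglycosylated bands, and the later time points will reveal any substantial plateau.

So we use first-order decay, in which equal intervals remove equal fractions. The 4-hour band should be about half as intense as the 2-hour band, or about a quarter of the starting band. That corresponds to a half-life of about two hours and a rate constant of about 0.35 per hour.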